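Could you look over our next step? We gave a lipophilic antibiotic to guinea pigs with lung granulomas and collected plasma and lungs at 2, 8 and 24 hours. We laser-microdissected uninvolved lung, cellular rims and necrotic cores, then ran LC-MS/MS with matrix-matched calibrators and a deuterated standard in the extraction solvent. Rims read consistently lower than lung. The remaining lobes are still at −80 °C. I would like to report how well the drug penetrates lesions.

Get those lobes out before you write that penetration is poor. Your standards missed sectioning and dissection, so they cannot show drug lost then, or drug left bound in tissue. Recovery can differ severalfold between lesion and lung, enough to reverse their order in every animal. Evidence for that size is narrow, so measure it for your antibiotic.

1. Hand-dissect lung and cellular lesions from the same animals, trim the lung off the lesions, and assay conventional homogenates.
2. Test stability in both matrices under your dissection conditions.
3. For each tissue, calculate f as the geometric mean of the per-animal microdissected/homogenate ratios, with a confidence interval.
4. Multiply the raw rim-to-lung ratio by f(lung) / f(lesion), carrying both uncertainties forward.
5. Divide core values by the lesion factor, label that an assumption, and try other plausible factors.
6. Plot both methods over time. A systematic gap after scaling means a constant factor is inadequate.

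State which values you scaled, and that whole lesions only approximate rims. If the lobes are unusable, report that the drug reaches all three regions and leave their ranking unresolved.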